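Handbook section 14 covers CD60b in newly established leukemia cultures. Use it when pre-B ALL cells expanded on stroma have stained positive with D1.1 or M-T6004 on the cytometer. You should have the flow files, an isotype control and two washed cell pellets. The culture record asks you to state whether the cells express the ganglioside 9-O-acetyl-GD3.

1. Lyse one pellet in 1% Triton X-100, pH 7.4, and blot with the staining antibody, because protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer.
2. Expect numerous bands, since these glycan antibodies also bind proteins. Look near 100 kDa, where the band is attributed to sialylated nucleolin, and near 75 kDa. Patterns may vary between cultures.
3. Record the flow result as antibody reactivity, because the ganglioside's share is unknown.
4. Confirm the ganglioside by thin-layer immuno-overlay of lipids from the second pellet. Avoid alkali, which removes O-acetyl groups.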